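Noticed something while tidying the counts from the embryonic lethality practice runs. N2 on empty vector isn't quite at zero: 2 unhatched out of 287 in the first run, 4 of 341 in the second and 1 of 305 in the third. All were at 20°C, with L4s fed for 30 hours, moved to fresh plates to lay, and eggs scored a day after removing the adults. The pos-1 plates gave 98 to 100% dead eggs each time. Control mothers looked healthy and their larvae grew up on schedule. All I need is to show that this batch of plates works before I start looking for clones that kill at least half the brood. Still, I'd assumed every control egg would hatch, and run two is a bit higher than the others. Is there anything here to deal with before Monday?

No, your plates work and you can start on Monday. Your controls come to 0.7%, 1.2% and 0.3% unhatched, or 7 of 933 overall, and healthy N2 normally loses up to a percent or two. At that overall rate you'd expect two or three dead eggs in run two, so four is ordinary counting noise. With pos-1 at 98 to 100%, a clone that kills half the brood will be obvious.

Keep the same protocol, with vector and pos-1 in every run. Store the plates at 4°C and use them within a few weeks, since older IPTG plates can give weaker knockdown.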